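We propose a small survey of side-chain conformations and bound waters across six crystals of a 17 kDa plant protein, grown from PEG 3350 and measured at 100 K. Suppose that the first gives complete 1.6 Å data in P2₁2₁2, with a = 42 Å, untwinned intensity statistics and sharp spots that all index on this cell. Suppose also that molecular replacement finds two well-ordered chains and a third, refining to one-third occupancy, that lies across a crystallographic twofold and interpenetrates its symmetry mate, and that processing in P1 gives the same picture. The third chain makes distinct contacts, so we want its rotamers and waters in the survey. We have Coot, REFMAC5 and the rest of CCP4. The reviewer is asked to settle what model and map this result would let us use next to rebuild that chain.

We should first ask whether the overlap comes from imposing too much symmetry. If it did, P1 ought to favour one orientation, but it shows both. Twinning has no support from the intensities, and an ordered alternation should give extra reflections, whereas every spot indexes on this cell. So we most likely have static disorder, with about a third of the sites holding each orientation and the remainder lacking an ordered chain. Neither detwinning nor a lower space group should separate them.

We can therefore keep P2₁2₁2, with one partially occupied third chain whose mate is generated by symmetry. The two are alternatives, so their apparent clashes must not drive refinement. The difficulty is the map. An ordinary 2mFo−DFc map superimposes both orientations, and omitting the chain in this space group removes both from the model, so both return in the difference density.

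Can we remove just one? The averaged density is a sum, so we can subtract the mate's calculated contribution. If we expand the model and data to P1 purely for map calculation, retain the mate and omit the copy being rebuilt, the mFo−DFc map should show mainly that copy. This adds no information, and errors in the mate will leak into it, but at 1.6 Å, with two ordered chains as templates, iterative rebuilding is reasonable. Waters are less promising, since each contributes only about three electrons and could belong to either orientation or to the vacant state.

We will rebuild in Coot against that mate-subtracted map, refine the single partial chain in REFMAC5 against the original P2₁2₁2 data, and recalculate the map each round. Its rotamers and waters enter the survey only where they return clearly after being omitted from both copies and can be assigned to one orientation. I am confident of the approach, but much less sure that many waters will qualify.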